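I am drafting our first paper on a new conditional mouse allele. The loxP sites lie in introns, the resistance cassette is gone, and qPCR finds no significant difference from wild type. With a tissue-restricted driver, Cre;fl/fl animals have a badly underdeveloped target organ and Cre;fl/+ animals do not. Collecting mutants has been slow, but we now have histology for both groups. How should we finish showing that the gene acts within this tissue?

Find out whether the organ is already abnormal in fl/fl mice that never inherited Cre. An allele with all the features you describe can still be close to null, because introns can hold regulatory and processing signals and a short amplicon does not demonstrate protein. A body-wide recessive defect could explain your entire result.

Score four stage-matched groups: wild type or fl/+, Cre;fl/+, Cre-negative fl/fl and Cre;fl/fl. Before the affected cells are lost, stain neighboring sections for RNA and protein, using an antibody that distinguishes related proteins. Losing RNA after Cre confirms recombination but does not establish what caused the defect.

Slow collection could reflect poor survival, so intercross heterozygotes without the driver. A quarter of the offspring should be homozygous. Genotype embryos if weanlings fall short, and inspect other organs for known null traits.

Let the Cre-negative homozygotes determine your wording. With normal protein and anatomy, claim a requirement in the lineage that a Cre reporter labels. With a partial defect, disclose the hypomorphic background and claim only the worsening. With the full defect, report constitutive loss of function and leave its location open.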